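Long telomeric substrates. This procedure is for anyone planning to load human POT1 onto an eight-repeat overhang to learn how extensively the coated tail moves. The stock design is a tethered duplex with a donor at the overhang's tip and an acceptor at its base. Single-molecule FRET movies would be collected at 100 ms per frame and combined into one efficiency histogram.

1. Wash out free protein and read a few hundred traces for opposing donor and acceptor changes. With POT1 on four repeats, pooling hides widespread motion.
2. Add a construct with the acceptor 4.5 base pairs inside the duplex. This roughly doubles POT1's largest upward swings on four repeats. On eight, swings are reduced even there, and the best position remains uncertain.
3. Check that fluctuations are independent of protein concentration and binding survives competitor DNA, because unbinding mimics motion.
4. Compare swings above each construct's bound baseline, which shifts with placement, and use the position giving the wider range.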